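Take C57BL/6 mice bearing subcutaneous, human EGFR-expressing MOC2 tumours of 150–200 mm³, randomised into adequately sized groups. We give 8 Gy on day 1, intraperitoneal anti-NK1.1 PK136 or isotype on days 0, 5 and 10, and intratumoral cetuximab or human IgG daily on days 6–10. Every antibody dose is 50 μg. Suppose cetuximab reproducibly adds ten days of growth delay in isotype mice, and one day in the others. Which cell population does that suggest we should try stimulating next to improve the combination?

The ten days of benefit begin with cetuximab binding human EGFR on the tumour cells. It does not block their mouse receptor, so its likeliest contribution is to coat them with human IgG1 Fc, which mouse Fc receptors can recognise. NK cells, macrophages and neutrophils could all respond. PK136 removes about nine of the ten days, so the interpretation turns on which cells disappear with it.

C57BL/6 mice carry the NK1.1 form that PK136 recognises, and dosing on days 0, 5 and 10 covers the cetuximab course. If the antibody also removed a substantial share of T cells, a lost T cell response could be mistaken for an NK effect. However, most conventional T cells lack NK1.1 and are left behind. NKT cells, a small fraction of activated T cells and ILC1s do carry it, but these would have to account for most of an antibody-dependent benefit to change the choice. That is much less likely than a role for NK cells, the main NK1.1-positive population equipped to attack coated targets through CD16.

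The depleting antibody could also occupy Fc receptors or divert phagocytes into clearing coated cells, weakening a myeloid response. Yet 50 μg is small beside the mouse's own circulating IgG, the isotype group receives the same load, and cetuximab is delivered repeatedly into the tumour. Such interference is unlikely to erase 90% of the benefit.

The result points to NK cells as the population to stimulate next. An IL-15 agonist given around the cetuximab course would be a reasonable addition to radiation plus cetuximab, with a PK136 arm to show whether the extra benefit depends on the same cells. NK cells may be killing directly or recruiting other effectors through cytokines, but they are the best-supported target in either case.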